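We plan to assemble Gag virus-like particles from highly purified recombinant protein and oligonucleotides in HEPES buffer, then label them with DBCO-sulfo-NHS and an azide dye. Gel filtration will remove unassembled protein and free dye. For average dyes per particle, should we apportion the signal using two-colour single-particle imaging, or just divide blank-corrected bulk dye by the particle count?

**Best answer:** Assigning a whole signal to one species overestimates it if anything else collected also responds. That is why weighing a seaweed extract's calcium precipitate can exaggerate its alginate, since other polysaccharides come down too.

For Gag particles harvested from HEK293 medium, the extra contributor is extracellular vesicles, which can soak up almost the entire label while most Gag particles stay dark. But that requires vesicles in the tube. Yours are assembled from purified components, with no cells to shed any, and your column removes the leftover protein.

Take the second option. Measure dye in the particle fraction, subtract your no-DBCO blank, and divide by the particle count.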